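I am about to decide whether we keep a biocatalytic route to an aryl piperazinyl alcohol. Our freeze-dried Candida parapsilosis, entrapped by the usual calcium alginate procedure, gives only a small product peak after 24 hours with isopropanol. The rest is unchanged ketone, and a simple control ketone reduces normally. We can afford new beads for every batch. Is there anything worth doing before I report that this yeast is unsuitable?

Rejecting the yeast now would blame the organism for a limit that may belong to the calcium gel. Fresh beads set with zinc can reduce slow ketones much further, including those with piperazine groups. Your control cannot reveal this, because easy substrates end at about the same conversion with either ion.

Try zinc beside a new calcium batch before you write the report.

1. Warm 40 mL water to 50 °C, dissolve 0.8 g sodium alginate in it, and let it cool.
2. Mix in 4 g dried cells suspended in 20 mL water, and keep stirring for one hour.
3. Prepare separate chilled baths of zinc chloride and calcium chloride, each 2% w/v. Drop half the mixture into each, aiming for beads 1.5–2 mm across.
4. Leave them for 12 hours, then give them three washes in 50 mM Tris at pH 7.5.
5. Suspend them at 0.3 g per mL in 25 mM Tris at pH 7.0. Add your ketone to 10 mM and isopropanol to 4% v/v, and shake at 30 °C.
6. Run free cells alongside, with identical biomass and ketone concentration.
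7. Determine conversion after 2, 4, 8 and 24 hours, and confirm enantiomeric excess before going larger.

Half a day in zinc chloride sounds harsh, but this chemistry may not require living cells. The yeast has a zinc-dependent carbonyl reductase that can regenerate its own NADH from isopropanol. Whether zinc helps that enzyme or changes transport through the gel is unknown.

The price is durability. Expect most of the activity to be gone after about half a dozen uses, when calcium holds up better. With new beads for every batch, you avoid that cost.

Repeat the comparison, because the evidence is limited to one strain and is lightly replicated. A very poor substrate may improve and still fall short of a useful yield.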